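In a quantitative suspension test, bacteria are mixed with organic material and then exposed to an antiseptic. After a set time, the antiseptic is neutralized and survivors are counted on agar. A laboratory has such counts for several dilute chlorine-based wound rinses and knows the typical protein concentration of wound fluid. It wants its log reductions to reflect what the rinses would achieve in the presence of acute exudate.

Suspend the bacteria in peptone broth and keep albumin low. The reason follows from how the counts arise.

Killing depends on the chlorine remaining over time, which is the dose minus what has been consumed. Consumption depends on each ingredient's reactivity as well as its amount, so equal protein totals need not give equal killing. Exudate's protein fragments probably react more readily than folded albumin. Low albumin thus overstates killing, potentially by several logs, while albumin plus erythrocytes can understate it.

Everything entering the tube contributes, including the suspending medium. In a 1:1:8 mixture, standard diluent supplies just 0.1 g/L peptone. The following procedure supplies twenty times that.

1. Make the suspension in sterile broth of 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, adjusted to pH 7.2.
2. Combine one volume with one volume of 3 g/L bovine serum albumin, and leave it for two minutes.
3. Introduce eight volumes of rinse. Peptone becomes 20/10 = 2 g/L, and albumin becomes 3/10 = 0.3 g/L.
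4. Neutralize at 1, 5 and 15 minutes to distinguish slowed killing from lost killing. Calculate R = log10(starting count/surviving count).
5. Run the standard clean and dirty loads in parallel to identify load-sensitive products.
6. Where possible, replace the albumin with an equal volume of pooled, centrifuged, sterile-filtered human exudate, using bacteria in standard diluent. Separate acute from chronic pools, and note any dilution during collection.
7. Choose a partially killing product, because total success or failure conceals differences. Plot each d = R(artificial) − R(exudate) against its pair mean. Report mean d, its confidence interval and the limits of agreement, mean d ± 1.96 standard deviations. A positive mean signifies overstated efficacy.

The check matters because supporting evidence is sparse, and a wide interval around zero does not establish equivalence. The recipe may understate killing in diluted chronic exudate, and it remains unvalidated for undiluted exudate, bleeding wounds and biofilms.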